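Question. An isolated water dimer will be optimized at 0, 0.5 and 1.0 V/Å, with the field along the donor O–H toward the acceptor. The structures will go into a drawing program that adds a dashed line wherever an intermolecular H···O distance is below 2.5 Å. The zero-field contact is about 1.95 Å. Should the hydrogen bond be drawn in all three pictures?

Model answer. An opposing field could turn the dimer around, but this one points in the favourable direction.

A geometric rule is representing an interaction, and geometry can conceal an energy change imposed from outside. Indeed, this dimer binds more tightly at 1.0 V/Å with much the same contact length. A claim about strength would need binding energies against monomers in the same field, with the donor red shift as support.

Here, though, the outcome depends on distance alone, and no hidden gain in binding can alter it. The contact should stay near 2 Å, comfortably inside the cutoff. Use the ordinary distance rule, and expect a dashed line in every picture.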